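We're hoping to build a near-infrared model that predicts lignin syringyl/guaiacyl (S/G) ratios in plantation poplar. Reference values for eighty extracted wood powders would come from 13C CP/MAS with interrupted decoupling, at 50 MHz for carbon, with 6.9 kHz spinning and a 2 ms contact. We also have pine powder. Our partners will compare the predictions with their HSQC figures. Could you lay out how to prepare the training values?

Your model will inherit any bias in its training values, so get them by constrained peak fitting. Using the pine as a subtraction template would give about half your partners' figures, over a compressed range. Cross-validation against those same values would not reveal the bias. Fitted ratios are generally no more than about 0.3 from HSQC, although they run high at the very bottom of the range.

First, describe S with a component at 153 ppm and G with components at 148.5 and 146.5 ppm. Begin with lines that are 90% Gaussian and 10% Lorentzian, and model any other signals overlapping the region.

Next, draw initial centers and widths from two-dimensional spectra of 13C-enriched wood. If you have none, you can try widths from your pine and your most S-rich powder, but that shortcut is unproven, so verify it with HSQC.

Optimize the model on a representative powder, keeping each center within 0.1 ppm of where it began. Then freeze centers, widths and shapes, leaving amplitude as the only thing that changes from powder to powder. Compute S/G = A(153) / [A(148.5) + A(146.5)], where A is a fitted area.

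Do this seven times in all, stepping the initial Gaussian share from 90% to 10%. The mean is the training value. Report the standard deviation too, as a measure of fitting sensitivity rather than closeness to the truth.

Results aren't uniform between laboratories, so before committing all eighty, calculate a few low, middle and high powders by subtraction as well. If the two sets agree, either can be used, though agreement isn't proof of accuracy. If they don't, ask your partners for HSQC on those powders and train on the method nearer their values. If neither is near, train on the fitted values and present the predictions only as trends specific to that method.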